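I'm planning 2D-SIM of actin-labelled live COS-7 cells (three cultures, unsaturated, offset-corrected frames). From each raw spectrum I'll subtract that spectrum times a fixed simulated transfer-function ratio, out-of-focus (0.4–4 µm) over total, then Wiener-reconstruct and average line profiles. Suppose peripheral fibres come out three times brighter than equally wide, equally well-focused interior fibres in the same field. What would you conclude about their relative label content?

The signal begins as emission proportional to the amount of label and the local excitation. Uneven illumination or weaker stripe contrast in the cell interior could therefore dim some fibres. However, COS-7 cells are thin and scatter weakly, and these fibres are equally well focused in one field. Differences of roughly tens of percent are plausible, but a threefold difference would require conspicuously poor illumination. At the camera, unsaturated, offset-corrected frames preserve proportionality.

Background subtraction is the next place where light is discarded, and it might seem to penalize dim fibres sitting in thicker interior haze. Yet subtracting a spectrum times a fixed ratio is simply multiplying that spectrum by one minus the ratio. This is a linear filter, so the fraction removed depends on spatial frequency and is independent of brightness. Fibres of equal width and focus have essentially the same spectral shape and lose the same fraction, even if the simulated ratio is imperfect. Haze passes through additively, mostly suppressed, leaving shot noise and perhaps a residual baseline.

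Wiener reconstruction with common parameters across the field is also linear, as is averaging profiles, so both sets of fibres retain the same gain when measured above their local baselines. What is left behind is mainly diffuse and defocused fluorescence, which matters for total label in a region but hardly affects the ratio between these fibres.

The peripheral fibres therefore contain about three times as much fluorescent label per unit length, within the focal section, as the interior fibres. The filtering would not create that difference. Equal apparent width is compatible with this reading, since bundles can differ in packing or in dimensions below the resolution limit. The ratio extends to actin content insofar as the probe labels both fibre populations equally.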